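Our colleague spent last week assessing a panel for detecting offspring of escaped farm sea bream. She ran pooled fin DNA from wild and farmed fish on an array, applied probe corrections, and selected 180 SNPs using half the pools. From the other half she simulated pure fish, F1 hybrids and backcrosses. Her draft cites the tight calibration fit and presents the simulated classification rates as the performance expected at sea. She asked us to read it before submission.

Splitting the pools was sensible, but both halves passed through the same measurement. Noise, and probably rare alleles scored as absent, can widen the apparent gap between wild and farmed fish however tight the calibration fit. Her rates may therefore be optimistic.

We recommend typing the members of several pools individually, avoiding calibration fish where possible. With the comparison population held constant, the difference between pooled and individual Fst measures the inflation. She should report it genome-wide and for the panel.

She should then rerun the simulation with the stocks brought closer together. Zeros become 0.025 and ones become 0.975, unless the missed alleles justify another margin. For each frequency f in either stock, she should sample Beta(200f, 200(1 − f)) until a value is nearer the opposite stock than f is. If panel Fst declines by less than the inflation, a number below 200 will push harder.

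Another run should use populations outside the marker search. The draft should describe the adjustment as a conservative heuristic whose support comes only from simulated hybrids.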